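Detergent clearing is meant to strip lipids from fixed brain, revealing how much MRI contrast they supply. It also swells the tissue and can wash out iron. Assigning all the vanished contrast to lipids therefore probably exaggerates their contribution.

Malaria researchers delete map2 to obtain male-sterile parasites for genetic screens. The line's identifying barcode holds steady in blood but becomes scarce and erratic in mosquitoes, possibly because later development suffers too. The mechanisms differ, but each treatment seems to take away more than its user intended.

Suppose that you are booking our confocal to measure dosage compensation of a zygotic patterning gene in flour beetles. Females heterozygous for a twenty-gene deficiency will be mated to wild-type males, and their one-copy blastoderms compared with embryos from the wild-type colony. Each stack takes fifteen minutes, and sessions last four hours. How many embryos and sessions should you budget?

Any budget depends on what separates the groups, because replication only sharpens the sum of intended and unintended effects. The embryo's missing copy is your extracted lipid, and its mother's reduced dose of twenty genes is your possible swelling. With Drosophila snail, carrier mothers can lift zygotic expression until partial compensation looks complete, probably by altering the egg. Beetles could shift either way or not at all, so don't borrow a correction.

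Book for three groups: offspring of carrier mothers, offspring of carrier fathers, and controls, with the last two sharing a maternal genotype. A pilot of sixteen usable embryos each would fill three sessions, plus screening time. Mix the groups within sessions, and bootstrap both one-copy to two-copy ratios and their difference. Then size the full experiment from the scatter in the paternal-deficiency comparison, which should supply your reported estimate.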